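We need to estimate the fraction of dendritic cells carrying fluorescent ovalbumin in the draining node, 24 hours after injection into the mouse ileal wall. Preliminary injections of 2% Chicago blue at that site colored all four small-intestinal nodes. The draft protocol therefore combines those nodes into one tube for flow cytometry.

Suppose node i contributes nᵢ dendritic cells, of which a fraction fᵢ is labeled. The tube then reads

F = Σnᵢfᵢ / Σnᵢ.

If only one of four similar nodes receives antigen, F is about a quarter of that node's true fraction. The estimate therefore depends on choosing the right node.

Color identifies that node only if the tracer both drains and stays local. Chicago blue and Evans blue at 2% spread along gut, vessels and nodes, adding irrelevant cells to the denominator. India ink and graphite stay local but mark no node. Black Chinese calligraphy ink meets both conditions, reaching the node within seconds.

Accordingly, inject 10 µl of calligraphy ink subserosally in anesthetized mapping mice and photograph at one minute. Expect the ileum to mark the fourth, most distal node. Support for this choice is qualitative and limited to one brand, AMI, so check for a compact deposit and a darkened vessel. Then give ovalbumin to separate mice, measure each node individually, confirm that labeling follows the map, and report f₄.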